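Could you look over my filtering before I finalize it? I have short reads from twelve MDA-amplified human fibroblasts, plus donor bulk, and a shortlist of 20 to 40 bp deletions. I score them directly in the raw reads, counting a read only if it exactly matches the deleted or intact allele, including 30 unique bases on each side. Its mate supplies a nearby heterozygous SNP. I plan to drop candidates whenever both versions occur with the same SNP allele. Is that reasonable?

Yes, keep that rule. It becomes too harsh when counts come from an aligner, which can misplace or badly clip a deletion read and make it seem intact. That is the reason for excusing one conflicting read in such pipelines.

Your exact matching across both flanks closes that route, because an intact read must actually contain the bases in question. Require all informative reads on one haplotype to carry the deletion and none on the other. Then subtract variants found in bulk and apply your usual support and chimera filters.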